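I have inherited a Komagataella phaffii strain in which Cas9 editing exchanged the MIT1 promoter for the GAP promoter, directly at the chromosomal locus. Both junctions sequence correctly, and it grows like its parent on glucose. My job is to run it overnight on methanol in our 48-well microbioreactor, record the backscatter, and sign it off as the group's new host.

An edit in place leaves me with one GAP-driven MIT1 and no inducible copy. The parent raises Mit1 sharply on methanol, just when GAP output may sag. I should therefore expect less AOX1 and DAS expression, slower growth and lingering formaldehyde, however healthy the glucose cultures look.

So I need a dosage series. I will build verified two- and perhaps three-copy versions and run them for several days beside the parent and a deletion complemented under the native promoter.

Backscatter will not be enough. Spare wells will supply RNA before the shift and hourly for four hours, for MIT1, AOX1, DAS and FLD1, normalized to ACT1 and calibrated to the glucose-grown native control. For formaldehyde, I will mix supernatant 1:1 with Nash reagent, hold it at 30°C for 30 minutes, and read at 410 nm against 0.04–0.2 mM standards.

I will approve the fewest copies that match control growth and clearance. Two may suffice, but anyone needing a normal response to methanol concentration should keep the parent.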